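A corner on a cut piece of chick retina can launch a wave of depolarisation that suppresses light responses across the whole piece. Slight mechanical injury is probably the trigger, and mouse retina is less sensitive to it. I take from this that a preparation step can provoke one specimen while sparing another.

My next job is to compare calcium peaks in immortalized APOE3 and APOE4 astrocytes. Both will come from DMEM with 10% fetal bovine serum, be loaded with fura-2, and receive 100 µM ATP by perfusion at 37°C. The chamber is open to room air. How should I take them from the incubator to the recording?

The transfer could alter what the cells are bathed in, and live cells can react faster than I can measure them. Plain saline would be my cut corner, with APOE3 as the sensitive specimen. Here, though, the signal goes up, so I would find two equally responsive lines and dismiss the genotype.

In these lines, 2-5 minutes without serum raises APOE3 peaks to APOE4 levels, erasing a roughly 2.5-fold gap, probably through loss of lipoproteins. Gentle hands won't prevent that. I'll use phenol-red-free DMEM with 10% serum from one lot, buffered to pH 7.4 with HEPES. After loading, I'll wash three times and rest the cells in it for 25 minutes, then use it for perfusion and for diluting ATP. Serum-free coverslips will form their own experimental group.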